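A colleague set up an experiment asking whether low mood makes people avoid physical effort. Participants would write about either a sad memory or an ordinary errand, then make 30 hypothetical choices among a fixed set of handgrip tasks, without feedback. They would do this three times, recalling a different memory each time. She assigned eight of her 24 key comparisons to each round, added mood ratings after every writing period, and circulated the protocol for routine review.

The main revision is to move all 24 key comparisons into round one. The draft assumes that each new memory restores the influence of mood on decisions. Yet people may report just as much sadness each time while the groups' choices grow more alike.

To see the cost, let λ be the fraction of the effect carried into each following round. Three equal shares preserve R = (1 + λ + λ²)/3 of the initial effect, and the required sample grows roughly as 1/R². Assuming λ = 0.5 gives R of about 0.58, which nearly triples recruitment.

She should fill the six remaining early slots with essential fillers and preregister the first-round group contrast. Secondary comparisons can follow, although they will probably understate any influence of mood.

Support for this decline is limited and comes from film inductions, so its size with written recall is uncertain. A pilot that rotates key comparisons through all rounds would let her plot the choice difference over time. A stable difference would justify her original schedule, whereas stable ratings would not.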